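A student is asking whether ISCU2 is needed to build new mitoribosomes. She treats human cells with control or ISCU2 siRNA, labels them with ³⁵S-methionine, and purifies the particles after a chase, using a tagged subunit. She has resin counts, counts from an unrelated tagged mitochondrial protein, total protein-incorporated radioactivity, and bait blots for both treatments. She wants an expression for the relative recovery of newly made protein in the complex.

Write resin counts per milligram of input as C = aN + B. Here N is new protein recovered with the bait, a is labeling efficiency, and B is background.

With ⁵⁵Fe as tracer, ISCU2 depletion can inflate B, because mitochondria accumulate iron that probably aggregates. Counts may then rise despite cluster loss, and one depletes the ligating subunits instead. Her tracer is methionine, however. Accumulated iron is unlabeled and contributes no counts, so the standard calculation applies.

The unrelated bait estimates B in each treatment, giving aN = C − B. Protein-incorporated radioactivity per milligram, T, tracks labeling and overall synthesis. Dividing by it gives Q = (C − B)/T, the share of new protein recovered with the bait.

She should report Q(knockdown)/Q(control). With comparable bait recovery, a ratio below one indicates that less new protein reaches or remains in the complex. A gel can confirm that the label lies in ribosomal proteins.

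Reports of the iron artifact are mixed, so if she later switches to ⁵⁵Fe, she should first check lysate and control-resin counts under knockdown.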